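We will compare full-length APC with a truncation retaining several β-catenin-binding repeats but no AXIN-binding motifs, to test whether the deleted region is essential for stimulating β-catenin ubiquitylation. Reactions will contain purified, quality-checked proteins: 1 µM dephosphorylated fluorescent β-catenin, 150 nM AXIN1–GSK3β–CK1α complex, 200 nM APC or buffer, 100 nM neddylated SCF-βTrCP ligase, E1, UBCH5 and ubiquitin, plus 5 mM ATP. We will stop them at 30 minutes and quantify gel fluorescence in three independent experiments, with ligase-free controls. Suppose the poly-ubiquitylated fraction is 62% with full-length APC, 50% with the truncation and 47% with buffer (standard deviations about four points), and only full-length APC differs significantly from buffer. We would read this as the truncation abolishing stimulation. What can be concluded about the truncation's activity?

The gel registers the share of β-catenin that has been phosphorylated, recognised by the ligase and poly-ubiquitylated by 30 minutes. Ligase-free controls establish that the shift depends on the ligase, and the quality checks make a defective preparation less likely. But this is accumulated product, while stimulation concerns rate.

Buffer already gives 47%, so the full-length effect spans only 15 points. The truncation sits three points above buffer. With standard deviations of four and three experiments, I get a standard error on that difference of about 3.3, and an unpaired 95% interval of roughly −6 to +12. That includes both no effect and most of the full-length effect, so missing significance does not establish abolition.

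Could the endpoint also hide a real difference in rate? Simple first-order conversion of all the substrate would imply about 1.5-fold stimulation by full-length APC and 1.1-fold by the truncation. But I don't know that the reactions are still progressing at 30 minutes. If they are levelling off as usable substrate runs down, a truncation that acts much faster early on could finish beside buffer. The 62% value argues against one shared hard ceiling, but it cannot tell me whether full-length APC changes the rate, the final extent or both.

Residual activity is mechanistically plausible, too. AXIN1 binds β-catenin and the kinases itself, which would explain the high baseline, and the truncation still binds β-catenin, so it might assist without contacting AXIN1 directly. It could equally sequester some substrate. This endpoint cannot separate those possibilities.

My reading is that full-length APC raises the 30-minute yield, while the truncation's activity is unresolved and the deleted region has not been shown to be essential. I would run an early time course of the same three conditions and compare initial rates, with a confidence interval on the truncation's stimulation over buffer.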